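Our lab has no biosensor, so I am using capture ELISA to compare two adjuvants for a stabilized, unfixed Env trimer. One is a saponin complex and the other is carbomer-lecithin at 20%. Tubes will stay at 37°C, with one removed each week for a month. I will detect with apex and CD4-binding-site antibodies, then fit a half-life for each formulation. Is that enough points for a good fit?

Weekly sampling could give you nothing to fit for carbomer-lecithin. Even heat-stable unfixed Env can lose all detectable binding there inside three days, while about half survives a week in saponin. Both epitopes go together, so neither antibody is a loading control. Pull tubes at 0, 2, 6, 12, 24, 48 and 72 hours, keeping later points for saponin. Divide each blank-corrected response by its untreated starting response within the linear range, and fit only quantifiable values. These timings come from limited interferometry and gel evidence, so establish your ELISA's detection limit with diluted fresh trimer.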